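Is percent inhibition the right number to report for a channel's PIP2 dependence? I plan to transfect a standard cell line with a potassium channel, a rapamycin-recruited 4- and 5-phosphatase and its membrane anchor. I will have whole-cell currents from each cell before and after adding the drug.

That depends on your baseline, since percent inhibition misses anything lost beforehand. Pseudojanin plus anchor removes nearly all KCNQ1/KCNE1 current in HEK293 and CHO cells without rapamycin. Findings vary by lab and channel, so test yours. Compare drug-free current divided by capacitance between active and phosphatase-dead groups, matching anchor, DNA dose, expression time and time after break-in. Pick cells by fluorescence, keeping those with tiny currents. If densities match, report inhibition against time-matched dead controls. If the active group's is lower, report that too, and apply your percentage only to the remainder.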